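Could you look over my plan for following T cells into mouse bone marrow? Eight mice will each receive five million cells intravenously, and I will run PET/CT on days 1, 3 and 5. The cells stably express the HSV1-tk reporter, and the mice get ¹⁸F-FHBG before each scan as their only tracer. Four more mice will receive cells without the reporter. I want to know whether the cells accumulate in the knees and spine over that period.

You can analyze these scans in the usual way. Bone signal needs special handling when cells are preloaded with ⁸⁹Zr-oxine or ⁶⁸Ga-oxine. Dying cells then release metal that circulates and settles in the skeleton, imitating homing. Those animals need a chelator before the cells and throughout imaging, deferoxamine for zirconium or deferiprone for gallium.

Your cells carry no radiometal. They trap a fluorinated tracer given fresh for each scan, so a chelator would have nothing relevant to remove.

Keep the tracer dose and uptake time the same at every session. Draw knee and spine regions on CT, avoiding spillover from the gut and bladder, where this tracer is excreted. Calculate the percentage of injected dose per gram as 100 × decay-corrected activity per gram ÷ injected activity. Compare each region with the same region in the mice given reporter-negative cells, treating the mouse as the unit of analysis. A growing excess over those controls supports accumulation, whether through arrival or local division. Confirm it by flow cytometry of marrow after the last scan.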